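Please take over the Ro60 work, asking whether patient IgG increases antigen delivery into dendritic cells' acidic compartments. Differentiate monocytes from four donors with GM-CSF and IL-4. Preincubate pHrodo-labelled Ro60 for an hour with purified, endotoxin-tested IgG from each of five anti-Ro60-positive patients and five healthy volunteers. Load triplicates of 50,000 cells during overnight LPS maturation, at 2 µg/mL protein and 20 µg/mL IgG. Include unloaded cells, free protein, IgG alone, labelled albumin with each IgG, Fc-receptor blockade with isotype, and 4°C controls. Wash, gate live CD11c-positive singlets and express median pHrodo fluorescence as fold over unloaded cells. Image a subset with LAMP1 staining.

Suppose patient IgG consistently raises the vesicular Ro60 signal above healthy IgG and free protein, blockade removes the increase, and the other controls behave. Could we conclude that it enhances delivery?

A brighter pHrodo signal can mean more labelled protein inside the cell or a more acidic environment around it, so let's work through what could produce this pattern.

First, immune complexes might simply stick to the surface. The dye is dim at neutral pH, the 4°C control estimates surface binding, and imaging places the signal in vesicles, with LAMP1 showing whether these are late endosomes or lysosomes. Together, those make surface material an unlikely explanation. Live singlet gating and IgG alone cover dead cells, clumps and altered autofluorescence.

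Second, patient IgG might stimulate uptake or acidification generally. That should also brighten labelled albumin, which we are supposing it does not. Contaminating endotoxin is unconvincing because the IgG is tested and the cells all receive LPS. Nonspecific uptake of aggregates would not readily explain why Fc-receptor blockade removes the increase while the isotype leaves it intact.

A subtler possibility is that Ro60 complexes change acidification by clustering Fc receptors, which albumin with uncomplexed IgG would not fully reproduce. That could contribute to the size of the signal. However, LPS already promotes lysosomal acidification across the groups, and routing Ro60 into more acidic vesicles is itself part of what we are asking about. It mainly means that a fold change in fluorescence is not a fold change in molecules.

Finally, consider timing. Maturation reduces macropinocytosis, but antigen is present from the start, so the cells can take it up before that shutdown. Overnight fluorescence reflects cumulative arrival and retention, and the dye may outlast the intact protein. That would complicate a claim about uptake rate or antigen presentation, but we are making neither.

I am fairly confident that we can proceed as planned and, given those results, conclude that patient IgG enhances Fc-receptor-dependent delivery of Ro60 into acidic compartments of these dendritic cells. The risk that an artefact explains the whole pattern is low, and I would make no changes.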